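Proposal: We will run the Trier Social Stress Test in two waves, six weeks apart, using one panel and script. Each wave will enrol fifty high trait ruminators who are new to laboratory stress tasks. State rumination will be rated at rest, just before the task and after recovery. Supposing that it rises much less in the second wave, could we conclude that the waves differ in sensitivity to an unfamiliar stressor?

Review: Most readers will ask whether the interviewers changed, but the panel and script are fixed.

Two stress tests six weeks apart also suggest a challenge that weakens with repetition, probably because its recipients adapt. In people who return for this test, reliable rumination increases over an early resting baseline can almost disappear while heart rate still climbs. That would make a sensitive group look insensitive.

Adaptation, however, needs someone who has met the challenge before. Here each wave enrols newcomers, so only the staff repeat the experience. Both waves measure a first response.

Compare the changes between waves as usual, with a confidence interval. A clearly smaller rise would support lower sensitivity in the second group, although it would not tell you why the groups differ. The design can proceed as written.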